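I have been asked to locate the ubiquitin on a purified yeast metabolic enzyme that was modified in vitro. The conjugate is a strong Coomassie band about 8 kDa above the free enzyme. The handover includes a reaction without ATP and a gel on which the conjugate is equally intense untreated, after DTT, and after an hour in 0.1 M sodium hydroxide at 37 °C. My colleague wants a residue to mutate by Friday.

A hasty report could name the wrong residue by trusting a 114 Da shift alone, since a double iodoacetamide adduct has the same mass as diglycine. I need a clean preparation and fragments that fix the position.

Do I also need to protect the linkage? That matters when ubiquitin sits on cysteine, serine or threonine. Thiols cleave thioesters, and heat or a night at pH 8 can remove ester-linked ubiquitin. Abundant conjugates can still be identified, but a scarce one would call for room-temperature denaturation, charged E2 standards and perhaps a short acidic digest.

This band, however, is untouched by both DTT and sodium hydroxide. The first would have cleaved a thioester, and the second an oxyester. I am dealing with an amide, most likely on lysine, so the usual workflow is right.

1. I will boil the complete reaction and the control without ATP in reducing SDS buffer, run them on a gel and stain with Coomassie.
2. I will excise the conjugate and the matching region of the control lane, then destain, reduce and alkylate with chloroacetamide.
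3. I will digest overnight with trypsin in 50 mM ammonium bicarbonate at 37 °C, and extract with 50% acetonitrile and 5% formic acid.
4. After drying and desalting, I will run LC-MS/MS and search for a variable 114.0429 Da addition on lysine and the protein N-terminus. I will allow missed cleavages, because trypsin generally skips a modified lysine, and include charges of three and four.
5. I will accept a site only if it has an accurate precursor mass, has fragments that localise it, and is absent from the control.

If nothing turns up, I will check sequence coverage and try another protease alongside trypsin. Otherwise my colleague gets the residue and its annotated spectrum, with a suggestion to change any modified lysine to arginine.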